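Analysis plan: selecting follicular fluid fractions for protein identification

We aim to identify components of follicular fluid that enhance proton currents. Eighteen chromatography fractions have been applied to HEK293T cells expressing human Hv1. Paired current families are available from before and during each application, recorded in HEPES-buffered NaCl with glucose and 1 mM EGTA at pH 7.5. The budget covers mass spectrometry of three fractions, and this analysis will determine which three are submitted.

Ordinarily we would rank fractions by their existing shifts in half-activation voltage, but that could discard the best ones. EGTA already moves activation about 40 mV negative in these cells and can obscure further stimulation.

We will therefore rank on new recordings made without chelator or added divalent ions, exchanging the fractions into that bath at matched pH. Albumin will be the positive control. Inactivity in EGTA will not disqualify a fraction. To distinguish channel binding from zinc removal, identified proteins will undergo FRET and testing on the weakly zinc-binding H140A mutant.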